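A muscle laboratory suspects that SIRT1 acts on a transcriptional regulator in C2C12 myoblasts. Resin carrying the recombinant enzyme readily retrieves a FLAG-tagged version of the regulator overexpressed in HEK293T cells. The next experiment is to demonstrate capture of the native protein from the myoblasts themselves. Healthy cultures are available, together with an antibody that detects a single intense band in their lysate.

The customary procedure is to lyse the cultures as they stand and accept a good input band as proof of usable prey. That band, however, says nothing about acylation. Resident sirtuins may already have turned the regulator into a product that the bait binds weakly. The transfection result offers little reassurance, since overexpression may outrun deacylation. Harsher extraction and inhibitors in the lysis buffer cannot replace a missing modification.

1. **Block deacylation before harvest.** Culture the myoblasts in 10 mM nicotinamide for 24 hours, alongside vehicle controls. This step determines how much modified prey is available. Revise the exposure if acylation fails to increase, the regulator is depleted or viability falls.
2. Extract both sets for 30 minutes on ice in 10 mM Tris-HCl (pH 7.4), 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate and 1 mM PMSF with protease inhibitors. Clarify for 10 minutes at 14,000 × g. Reserve nuclear extraction for prey that sediments with the debris.
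3. Combine roughly 500 µg of each extract with 30 µg of resin-bound SIRT1, and separately with tag-only resin. Mix overnight at 4°C without supplying NAD⁺, then wash five times with extraction buffer.
4. Immunoblot, and normalize each bound band to its own input so that altered expression is not mistaken for altered binding. Recovery should improve with treatment if acylation was limiting.
5. Immunoprecipitate the regulator from companion samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. Test for several modifications, including acetylation and propionylation. These inhibitors preserve the marks, but whether they help during bait binding is unknown.

The procedure rests on limited qualitative evidence, which makes the paired cultures essential. Improved recovery suggests a substrate relationship. Only a direct deacylation assay establishes whether SIRT1 removes the modification that accumulated.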